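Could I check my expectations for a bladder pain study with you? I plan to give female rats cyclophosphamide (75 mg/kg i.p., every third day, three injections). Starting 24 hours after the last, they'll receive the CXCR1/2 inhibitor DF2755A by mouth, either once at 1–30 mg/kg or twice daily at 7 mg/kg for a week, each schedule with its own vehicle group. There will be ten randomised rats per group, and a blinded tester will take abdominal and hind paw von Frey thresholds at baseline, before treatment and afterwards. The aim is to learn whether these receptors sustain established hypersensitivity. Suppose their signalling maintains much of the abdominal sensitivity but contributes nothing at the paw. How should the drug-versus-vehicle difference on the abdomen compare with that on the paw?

Let's draw two panels, abdomen and paw, with withdrawal threshold on the vertical axis. After cyclophosphamide we expect both to drop, the abdomen through referred bladder pain and the paw through more widespread sensitisation. Ordinarily, quieting the bladder could relieve both, but that would count as an indirect CXCR1/2 contribution at the paw, which our supposition excludes.

Could the drug lift paw thresholds anyway? Sedation, motor impairment or off-target analgesia would make rats less responsive at both sites. To erase the contrast, that effect would have to rival the reversal of much of the abdominal hypersensitivity. Nothing here suggests that for a CXCR1/2 inhibitor at these doses. If it did occur, we would expect it mainly at 30 mg/kg, perhaps with thresholds overshooting the healthy baseline.

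Next, we might worry that the rats recover on their own during the treatment week. Each schedule has its own vehicle group, so recovery, gavage and repeated testing cannot readily create a drug effect. They could shrink the abdominal gap, but would remove it only if the vehicle rats returned almost to baseline. Repeated cyclophosphamide is used because it gives lasting hypersensitivity, so some narrowing is likelier than complete loss, and our vehicle curve will show how much.

So we should expect a clear drug-versus-vehicle difference on the abdomen and approximately none on the paw. Given adequate exposure, abdominal thresholds should rise substantially towards baseline, increasing with single dose until they plateau, and should stay above vehicle with twice-daily treatment while hypersensitivity persists. Paw thresholds should track vehicle, including any natural recovery. Because the sites have different force ranges, we should compare the fraction of each site's deficit reversed relative to vehicle. A convincing improvement at the paw would count against our supposition.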